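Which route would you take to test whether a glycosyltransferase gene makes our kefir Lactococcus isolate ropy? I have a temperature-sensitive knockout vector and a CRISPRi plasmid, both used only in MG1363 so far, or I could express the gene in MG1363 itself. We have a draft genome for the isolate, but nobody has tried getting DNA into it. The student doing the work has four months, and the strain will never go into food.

I'd use CRISPRi in the isolate, provided you can transform it within a month. It tests whether ropiness needs the gene and avoids the knockout's temperature shifts, which can cure the plasmids that often carry lactococcal eps clusters. A negative in MG1363 would mean little, since one glycosyltransferase rarely suffices without the remaining cluster.

Start electroporating empty vector now, with MG1363 as the control. Grow cells in GM17 with 0.5 M sucrose and 0.5 to 2% glycine, wash in cold sucrose with 10% glycerol, and pulse at 2 to 2.5 kV, 25 µF and 200 ohms in 2 mm cuvettes. Recover for two hours at 30 °C. Extra washes help remove polysaccharide. Check that transformants are still ropy. If only MG1363 gives colonies, search your draft genome for restriction-modification systems it lacks, since these destroy incoming DNA, and try plasmid from a differently methylating host.

Compare two or three guides with a nontargeting control, measuring thread length in milk and knockdown by RT-qPCR. CRISPRi also silences downstream genes, so if yours is in an operon, rescue with a guide-resistant copy. An in-frame deletion with complementation is better if the gene is chromosomal and transformation proves efficient.

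If nothing goes in by week four, cure plasmids and see whether ropiness disappears with the gene. That only implicates the plasmid, so follow up, time permitting, by expressing the whole cluster in MG1363 with and without the gene.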